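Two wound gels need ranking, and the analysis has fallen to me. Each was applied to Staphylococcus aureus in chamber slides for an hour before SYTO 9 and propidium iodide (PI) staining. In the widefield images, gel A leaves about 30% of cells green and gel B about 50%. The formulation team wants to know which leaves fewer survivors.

Choosing A is tempting, but I am comparing two ceilings on survival, and the red fractions are merely floors on damage. PI fails to remove SYTO 9 bound around a cell's margin. If a gel damages cells and they lose their nucleic acids, as seems to happen, they become green rings indistinguishable from live cells in these pictures. Should half of B's green cells be hollow and none of A's, B would be 25% intact and the ranking would reverse.

So I need the hollow share for each gel. I'll book structured illumination time for both, alongside untreated and killed controls. With the channels split, I'll count filled green cells lacking PI as I, red-centred cells as R, and empty green outlines as H, then compare I/(I+R+H). Plate counts will test whether the ranking reflects viability.

I'll also note red halos on green-centred cells, because widespread extracellular staining would void my bounds. Rings have mostly been described after ethanol, and experience elsewhere is mixed, so I won't assume either gel produces them until I've looked.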